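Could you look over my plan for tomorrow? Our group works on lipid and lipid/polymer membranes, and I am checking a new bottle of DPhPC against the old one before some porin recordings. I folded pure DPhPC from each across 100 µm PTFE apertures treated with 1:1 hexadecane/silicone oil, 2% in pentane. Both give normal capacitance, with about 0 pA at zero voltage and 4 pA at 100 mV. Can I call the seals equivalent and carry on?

Yes, you can. The pretreatment would be a concern if you were blending the lipid with polybutadiene-b-poly(ethylene oxide), because those hybrids are reported to leak when silicone oil is present. Both of your preparations are pure DPhPC, which works well with that mixture, so the straightforward reading holds.

Your leak is G = [I(V) − I(0)]/V, or 4 pA divided by 100 mV. That comes to 0.04 nS for either bottle, comfortably inside the usual working limit of 0.1 nS. The normal capacitance shows that you have thin membranes and have not merely plugged the holes.

Here is what I would do tomorrow.

1. Treat the aperture with your existing oil mixture and let the pentane evaporate.
2. Form a bilayer from the new bottle and rest it for five to ten minutes.
3. Take your routine capacitance and baseline readings, and remake any membrane that passes more than about 10 pA at 100 mV.
4. Add the porin and measure its insertion steps from that baseline.

Nothing here calls for a different oil or additional controls.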